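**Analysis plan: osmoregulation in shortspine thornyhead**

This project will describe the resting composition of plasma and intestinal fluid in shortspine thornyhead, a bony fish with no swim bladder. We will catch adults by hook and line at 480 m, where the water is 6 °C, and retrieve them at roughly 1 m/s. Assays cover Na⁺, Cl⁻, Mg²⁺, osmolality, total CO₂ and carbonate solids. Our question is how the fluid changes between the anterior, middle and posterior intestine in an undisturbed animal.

Resting estimates will come from fish that have recovered from capture. Retrieval probably pushes seawater into the gut, adding NaCl and diluting Mg²⁺ at the front. Immediate dissection could therefore show an apparent absorption gradient that resting fish lack.

1. We will put most fish directly into aerated 6 °C seawater and confirm that they survive well. The remainder will be sampled on deck to describe capture effects.
2. Live fish will be kept quietly at 6 °C and sampled after ten days, three weeks and six weeks. The minimum recovery time is unknown, so we will look for a plateau.
3. Feeding and handling will stop at least four days before sampling. Gut contents will be recorded in both groups, since their feeding histories differ.
4. We will draw blood, euthanise each fish and drain its segments separately. Solids will be removed, and all fluids processed identically.
5. Models will include group, segment and their interaction, with fish as a random effect. A salt gradient confined to deck fish will point to capture.
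6. Each fish's gut osmolality will be compared with its plasma, which it should nearly equal. An anterior excess around 100 mOsm/kg, with high Na⁺ and low Mg²⁺, will flag intrusion.
7. We will approximate the seawater fraction from anterior Na⁺ as (deck − recovered)/(seawater − recovered).

Recovered fish live at surface pressure, so a real depth effect cannot be excluded. To examine stress, we will chase additional recovered fish through progressively warmer water for eight minutes. This omits dragging and may reproduce only part of any rise in plasma osmolality. Its effect on gut fluid is unknown, so we will collect that too if numbers permit.

Deck samples appear adequate for intestinal total CO₂ and for precipitate mass and mineral composition. If holding fails, the other measurements will be reported as post-capture values, with no inference about resting absorption.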